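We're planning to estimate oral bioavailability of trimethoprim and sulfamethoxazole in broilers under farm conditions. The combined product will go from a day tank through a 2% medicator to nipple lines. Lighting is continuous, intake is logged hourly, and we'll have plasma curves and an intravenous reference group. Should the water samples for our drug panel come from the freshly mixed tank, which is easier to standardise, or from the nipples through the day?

Uneven drinking is what people usually warn about, but your hourly logs capture that.

The bigger issue is that a tank sample describes a mixture before it has stood at fiftyfold strength and crossed the house. Ingredients that dissolve unequally can part company during that time, and an upstream measurement counts material that never arrives.

Trimethoprim is the one to suspect. In lamb housing it can reach drinkers at roughly 5% of target while the accompanying sulfonamide is about right, even from fresh stock that looks well mixed. It probably precipitates. Your formulation may do better, but any such loss would make you underestimate bioavailability and blame the bird's gut.

Take the nipple samples, and quantify each drug separately, without filling in either from the labelled ratio. Use several positions, before each refill and about 1, 4, 8 and 12 hours later. Persistently low recovery of just one drug would confirm selective loss. Either way, calculate each oral dose from its own nipple concentrations and the matching water intake.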